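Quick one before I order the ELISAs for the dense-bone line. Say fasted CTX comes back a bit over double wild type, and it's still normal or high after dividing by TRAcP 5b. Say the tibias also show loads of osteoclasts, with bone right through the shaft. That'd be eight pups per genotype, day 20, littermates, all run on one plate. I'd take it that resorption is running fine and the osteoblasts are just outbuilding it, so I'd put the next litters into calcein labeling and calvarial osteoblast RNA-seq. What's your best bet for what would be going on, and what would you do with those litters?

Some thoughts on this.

Doubled CTX looks like vigorous resorption, and fasting, littermates and a single plate make feeding or batch effects unlikely explanations. But I keep returning to the bone running through the shaft. Osteoclasts should have cleared a marrow cavity well before day 20. Overactive osteoblasts usually thicken the cortex and trabeculae around a cavity, whereas a filled shaft crowded with osteoclasts looks like osteopetrosis in which the cells form but work poorly.

Could CTX be high anyway? It reports circulating collagen fragments from the whole animal, and these are rapidly growing pups with a greatly enlarged bone surface. Feeble degradation over that surface, collagen turnover elsewhere or altered clearance could all raise it without effective excavation of the tibia. I cannot tell which applies. Dividing by TRAcP 5b adjusts roughly for osteoclast number, but cannot establish where the fragments came from, so I trust the anatomy more than the ratio.

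Calcein labels would be difficult to interpret in such disorganized bone, and calvarial RNA-seq could spend the litters on the wrong cell. Retained cartilage would be more telling, since calcified cartilage cores deep in the shaft mean that the primary spongiosa was never removed.

My best bet, with fairly high confidence, is osteoclast-rich osteopetrosis with misleading CTX, perhaps from defective acid secretion or ruffled border formation. I would stain the existing tibias for cartilage remnants and use the next litters to grow mutant and wild-type osteoclasts on bone slices, taking precursors from spleen because marrow will be scarce. I would measure pit area per osteoclast, and move to the osteoblast experiments only if the pits are normal and the cartilage has been cleared.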